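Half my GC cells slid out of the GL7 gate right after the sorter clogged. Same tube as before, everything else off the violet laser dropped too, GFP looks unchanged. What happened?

Most likely the violet laser delay is now off. A residual blockage or bubble changes the stream velocity, so violet pulses fall partly outside their collection window. GFP is spared because blue is usually the timing reference. Pause the sort, put the cells on ice and leave the gate where it is.

1. Restore the flow first. Remove the nozzle, sonicate it in water for about a minute, reseat it, purge bubbles from the sheath filter and flow cell, and let the stream settle.
2. Run QC beads and compare violet intensities and CVs with the last good run. If they remain low, reset the laser delay and check area scaling. Recovery on changing the delay or widening the window extension confirms a timing problem.
3. If timing adjustments don't help, suspect a dirty flow cell or, on a jet-in-air sorter, a stream that has shifted relative to the violet beam. Clean it or ask the operator to realign. If beads still fail, move to another sorter and have the violet laser power checked.

Before resuming, redo the drop delay, which is a separate calibration, and check the side streams. Filter the sample through 35 to 40 µm mesh and confirm that the GC cells return to the original gate.

Start a fresh collection tube, and check the purity of anything collected around the clog.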